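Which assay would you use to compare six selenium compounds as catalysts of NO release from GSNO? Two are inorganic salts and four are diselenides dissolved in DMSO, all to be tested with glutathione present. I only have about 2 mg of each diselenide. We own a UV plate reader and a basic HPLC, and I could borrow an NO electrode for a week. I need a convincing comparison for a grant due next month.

I'd compare initial rates of GSNO loss at 335 nm on the plate reader, then confirm NO release with the electrode, since GSNO can disappear without yielding NO.

Start with 200 µL containing 0.5 mM GSNO, 1 mM glutathione and 0.1 mM DTPA at pH 7.4, with 0.1 to 30 µM selenium and 1% DMSO throughout. Your 2 mg is ample. Include catalyst-free and GSNO-free wells, repeat on three days, and report background-corrected rates per selenium atom. If one salt is selenite, fit only the early fall, since from about 10 µM its products with thiols may push absorbance back up. Use HPLC if a compound's absorbance interferes.

Borrow the electrode once you have a ranking, and test all six at one concentration, calibrating in the same medium. Those traces beside the rate plot would make a convincing grant figure.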